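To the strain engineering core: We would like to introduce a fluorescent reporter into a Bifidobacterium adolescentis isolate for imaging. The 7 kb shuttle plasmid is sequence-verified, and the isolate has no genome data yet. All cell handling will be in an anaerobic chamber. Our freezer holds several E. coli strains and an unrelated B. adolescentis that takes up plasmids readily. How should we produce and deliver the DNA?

Oxygen is what most people fear with these cells, but your chamber takes care of that.

The open decision is the production host, because DNA leaves a cell bearing that cell's chemical signature. A recipient's defences respond to the exact signature, and kinship is a poor guide to it. A foreign one may give no shelter, and probably supplies targets for other defensive enzymes.

Your cooperative B. adolescentis would methylate the plasmid in its own pattern, which nobody has matched to the isolate's. You could lose transformants through the very step meant to gain them, and abandon a usable strain.

Plasmid from another strain, even within the species, can transform worse than unmethylated plasmid, though how often is unsettled. Without a donor derived from your isolate or shown to match it, please retransform the construct into dam⁻ dcm⁻ E. coli and purify it from there. Ordinary cloning strains add methylation of their own. As a starting point, hold 0.5–1.5 µg with 100 µL of competent cells on ice for 15 minutes, pulse at about 1.5 kV in a 1 mm cuvette, and recover anaerobically for 2.5 hours at 37°C before selection.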